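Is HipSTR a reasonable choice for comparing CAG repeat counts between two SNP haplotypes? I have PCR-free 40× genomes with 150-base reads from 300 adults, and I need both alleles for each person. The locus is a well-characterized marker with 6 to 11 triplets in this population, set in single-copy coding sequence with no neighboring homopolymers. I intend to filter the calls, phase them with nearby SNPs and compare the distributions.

Yes, go ahead with the genomes you have. Short-read sizing becomes a concern when longer alleles sit in repetitive surroundings, such as thirty-odd triplets inside an Alu. Few reads then cross the repeat with reliable anchors, and a long allele can vanish from the call. Precise work at that kind of locus calls for deep long-read amplicons from everyone.

Your repeat is at most 33 bases long and has unique flanks. Spanning reads per allele come to roughly half the depth, multiplied by (read length − repeat length − both required flanks)/read length. With 20 bases on each side, your longest allele gets 20 × (150 − 33 − 40)/150, or about ten reads. Your shortest gets about twelve. Both therefore have good, nearly equal support, and the reads should map unambiguously.

Run HipSTR jointly across the samples with the same repeat coordinates, and apply its usual filters for call quality, depth, stutter and flanking indels. Then phase and compare as you proposed. Nothing you describe calls for additional sequencing.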